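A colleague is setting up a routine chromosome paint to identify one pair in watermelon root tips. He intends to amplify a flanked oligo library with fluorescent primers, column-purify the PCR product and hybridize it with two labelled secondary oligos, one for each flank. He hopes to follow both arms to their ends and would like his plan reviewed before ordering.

Add the reverse complements of both secondaries. The PCR product's two strands offer four binding sequences, and this plan serves only two. In cucumber, four secondaries paint more brightly than two despite annealing in solution, and about as well as single-stranded probes with two. That is a starting assumption for watermelon rather than an established result, but acting on it costs only two extra oligos. He should keep the probe double-stranded, order all four secondaries labelled at both ends, and denature and hybridize them together with the probe in his first run.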